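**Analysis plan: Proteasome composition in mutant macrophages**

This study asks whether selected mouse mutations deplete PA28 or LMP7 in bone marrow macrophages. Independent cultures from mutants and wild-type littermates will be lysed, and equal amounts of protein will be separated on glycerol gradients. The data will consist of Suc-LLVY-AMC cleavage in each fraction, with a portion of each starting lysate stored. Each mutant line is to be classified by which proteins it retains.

A line scored as intact from its normal peak could lack either protein. Removing PA28α/β may hardly affect gradient cleavage. Standard β5 substitutes for missing LMP7, and the reported consequences run from decreased to increased activity, without a known explanation.

Classification will therefore rest on PA28β and LMP7 immunoblots of every unfractionated lysate, recognizing that PA28β can overlook isolated PA28α loss or defective docking.

Activity will be a secondary outcome, calculated as the sum across peak fractions divided by the wild-type sum. Since outside evidence is limited and inconsistent, we will first process wild-type, PA28-deficient and LMP7-deficient cultures to learn how our preparation responds. Their separation and replicate variability will set any thresholds, with no direction assumed.

A reduced band will count as depletion even when activity is preserved. A marked decline in both PA28 and activity will prompt a search for another defect. Candidate lines will receive core α-subunit blots to assess proteasome abundance, and native gels for α4, Rpt6 and PA28β where assembly is in question.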